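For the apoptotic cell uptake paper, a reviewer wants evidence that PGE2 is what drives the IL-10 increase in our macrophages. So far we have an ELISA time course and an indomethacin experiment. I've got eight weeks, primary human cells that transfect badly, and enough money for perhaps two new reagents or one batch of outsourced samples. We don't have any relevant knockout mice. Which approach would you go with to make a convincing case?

I'd buy an EP2 antagonist and an EP4 antagonist, and combine receptor blockade with a PGE2 add-back experiment. Indomethacin suppresses all prostanoids and has off-target effects, so these fill the gap by showing that PGE2 signalling is needed and that PGE2 restores the response. Neither requires transfection.

Use PF-04418948 for EP2 and ONO-AE3-208 for EP4, starting with a pilot at 0.1 and 1 µM. Add them 30 to 60 minutes before the apoptotic cells, separately and together, because the receptors can compensate for each other. Confirm that they block the response to added PGE2, so that a negative result is interpretable.

For the rescue, add PGE2 to indomethacin-treated cultures, timed to match its rise. Start at your ELISA value (1 ng/mL is 2.84 nM) and titrate down in threefold steps across a hundredfold range, because ELISA can overestimate PGE2 in activated macrophage supernatants, probably by detecting related prostanoids. This doesn't hold in every system, so check paired aliquots by LC-MS/MS before claiming a matched dose. Restoration of IL-10 at or below your ELISA value supports your case, more persuasively at the lower doses. PGE2 is inexpensive, but if you have none and two purchases is a hard limit, buy it and the EP4 antagonist, accepting that blockade may be partial. Avoid using the ELISA standard on cells unless you know its formulation.

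Run five or six donors with every condition paired within donor, and analyse by donor. Include matched vehicle, PGE2 alone and apoptotic cells alone, and keep any LPS costimulus unchanged. Check viability and uptake too, since PGE2 signalling can alter phagocytosis and the reviewer may ask whether the cells simply ate less. Allow two weeks for the pilot, four for donors and two for repeats and writing.

If the antagonists give ambiguous results, the best alternative is a PGE2-neutralizing antibody such as 2B5 with an isotype control. I'd skip outsourced lipidomics on this budget, since it shows what is produced but not what drives IL-10, and describe the ELISA values as immunoreactive prostaglandins. If blockade is only partial, report that PGE2 contributes to the increase.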